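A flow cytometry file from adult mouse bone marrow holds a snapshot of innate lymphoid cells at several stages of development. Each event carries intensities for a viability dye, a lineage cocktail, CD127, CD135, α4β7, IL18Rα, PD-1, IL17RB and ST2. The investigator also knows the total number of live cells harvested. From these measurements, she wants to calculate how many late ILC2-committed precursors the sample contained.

A quick count inside the customary α4β7⁺ gate would make these precursors seem almost absent. To see why, follow a developing cell.

It begins as an uncommitted progenitor bearing α4β7, PD-1 and IL18Rα. It gains IL17RB while α4β7 drops, and then loses PD-1, becoming a late precursor. Next it acquires ST2, and only afterward loses IL18Rα.

Every gate multiplies the true count by the fraction of remaining targets it admits. That fraction is small for an α4β7⁺ gate, which favors earlier cells, and for an IL18Rα⁻ gate, which favors later ones. The α4β7 loss is not known precisely enough to correct afterward.

The selection therefore follows from the timing. Within live Lin⁻ CD127⁺ CD135⁻ singlets, leave α4β7 unrestricted. Require ST2⁻ IL18Rα⁺ to remove ILC2s, then PD-1⁻ IL17RB⁺ to remove both earlier stages. Calculate the total as follows:

Late precursors = (final gate events ÷ live singlet events) × live cells harvested.

The assumed order rests on thin evidence, so check that α4β7 is lower on these cells than on PD-1⁺ IL17RB⁻ progenitors, and test their fate in culture.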